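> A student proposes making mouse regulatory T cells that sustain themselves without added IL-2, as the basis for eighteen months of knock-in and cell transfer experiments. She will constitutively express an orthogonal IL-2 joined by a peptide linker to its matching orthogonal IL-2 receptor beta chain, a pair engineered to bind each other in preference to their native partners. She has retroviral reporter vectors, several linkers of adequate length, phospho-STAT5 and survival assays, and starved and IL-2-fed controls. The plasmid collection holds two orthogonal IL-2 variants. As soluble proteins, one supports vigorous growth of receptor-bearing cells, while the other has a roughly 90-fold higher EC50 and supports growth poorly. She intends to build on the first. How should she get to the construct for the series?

The vigorous variant is the natural choice if the soluble ranking survives tethering, so consider what the linker changes. A soluble cytokine has to find its receptor at picomolar to nanomolar concentrations. Held a few nanometres away, it can reach an effective concentration in the high micromolar range or above. A 90-fold disadvantage could then disappear, with both variants keeping their attached receptor occupied.

The weak one could still fail if it folds badly or recruits the common gamma chain poorly, since tethering to beta would not necessarily repair either defect. But these variants were engineered for beta chain recognition, which makes weaker beta binding the likelier explanation, and that is just what a tether compensates for. Insufficient reach is no great concern, because her linkers are long enough.

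Would the strong variant then simply be equally good? Possibly, but the tether also concentrates it near native receptors on the same cell and presents it to touching cells. The pair only prefer each other, and regulatory T cells are known to carry abundant CD25, which helps IL-2 engage native beta chains. If the potent variant retains more native binding, it could stimulate neighbours after transfer. Tighter, continuous engagement might also increase receptor turnover or negative feedback. These are risks, and the soluble growth data measure neither. Its known advantage may therefore vanish while differences she has never measured decide the outcome.

She should make both variants as fusions in her retroviral vectors, using the same linkers, and compare them in primary regulatory T cells before building the knock-in. After IL-2 withdrawal, she can read phospho-STAT5 and survival over a week or two against her starved and fed controls, at matched reporter levels, favouring the low expression a knock-in may give. The reporter-negative cells in those same wells will show whether support leaks to neighbours.

I think the weak variant has a good chance of working once tethered, and it may prove better. The eighteen months should go to whichever fusion sustains its own cells with the least bystander rescue.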